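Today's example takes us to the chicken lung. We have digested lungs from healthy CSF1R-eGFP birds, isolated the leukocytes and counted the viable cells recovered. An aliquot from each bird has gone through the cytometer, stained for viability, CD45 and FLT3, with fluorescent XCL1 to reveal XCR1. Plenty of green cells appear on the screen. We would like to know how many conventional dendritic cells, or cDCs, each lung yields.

The decision that matters most is to leave eGFP out of your definition of a cDC. These cells express CSF1R, so green looks like a sensible starting point. But the transgene does not faithfully follow the protein. In the spleen, around a fifth of cDCs are eGFP-negative or low, although they have as much surface CSF1R as the rest. Even the green ones are dimmer than macrophages, so demanding bright green costs you still more.

Begin with a generous leukocyte scatter gate, and then select singlets. Next, remove cells that took up the viability dye, because XCL1 sticks to dead cells whether or not they have its receptor. Keep the CD45-positive cells.

Now put every remaining cell on a plot of FLT3 against XCL1 binding. Set the XCR1 boundary with a control containing everything except XCL1, and set the FLT3 boundary at the bottom of the distinct bright cluster. The FLT3-high XCR1-positive cells are your cDCs. Accepting weak FLT3 staining would bring in macrophage-like cells and others.

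Divide the events in this gate by your live singlet events, and multiply by the viable cells recovered from the same preparation. That is your yield.

Only now should you display eGFP, with a non-transgenic bird marking the boundary. Both sides belong in the total. If you see no negative cells, check for a leftover eGFP gate or acquisition threshold.

Finally, remember that these gates come from spleen, and the estimate of a fifth rests on little evidence. Lung may differ, so measure the share in every bird and revalidate the gates. Nearly all FLT3-high cells should bind XCL1. With extra stains, both eGFP fractions should be MHCII-high and negative for MRC1L-B, CD3 and Bu-1. Other dendritic cell types could still lie among the cells with less FLT3.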